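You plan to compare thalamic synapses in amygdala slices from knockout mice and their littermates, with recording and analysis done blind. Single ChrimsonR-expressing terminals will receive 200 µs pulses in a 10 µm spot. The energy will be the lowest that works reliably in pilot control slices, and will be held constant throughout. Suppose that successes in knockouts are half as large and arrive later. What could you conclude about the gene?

Model answer: Experimenter bias is an unlikely explanation, because the work is blinded.

The difficulty is that a stimulus with little margin is applied directly to the structures being compared. If their sensitivities differ, one setting can drive some fully and others barely, and barely driven ones may give partial responses.

With ChR2 at cerebellar mossy fiber terminals, near-threshold successes can be late, jittery and around 40% of full size, probably because slow depolarization curtails calcium entry. The energy required also varies as much as twentyfold between sites. Other laboratories have mixed results, and another opsin at another synapse may not behave this way. Still, if knockout terminals expressed less opsin or were less excitable, they could give exactly the supposed result with normal synaptic strength. You could conclude that they respond differently to this flash, but not that the gene strengthens transmission.

To decide, measure a recruitment curve for every terminal in both genotypes, using 80–100 trials per energy and searching at least 10 ms after each pulse. Fit a sigmoid to the mean response and normalize energy to its half-recruitment value. Compare unitary amplitudes only at each terminal's lowest energy with plateaued success size, plateaued failures and tight timing. Keep the spot small, and confirm that the response disappears about one diameter away. A real weakening should persist on the plateau, whereas a threshold artifact should vanish there.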